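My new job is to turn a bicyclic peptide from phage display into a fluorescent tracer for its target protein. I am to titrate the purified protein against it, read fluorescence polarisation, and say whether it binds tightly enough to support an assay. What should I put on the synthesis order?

Most people would order fluorescein on the phage-fused end alone. Yet dye on a phage-fused C-terminus can make binding look at least a hundred times weaker than dye on the N-terminus. With only one E. coli PBP3 binder as precedent, I can't predict which end mine will prefer. One extra synthesis lets me titrate both forms side by side, so I'll order both and use the better. If both look poor, I'll measure the bare peptide by surface plasmon resonance, redesigning the label if it binds tightly and abandoning the hit if it doesn't.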